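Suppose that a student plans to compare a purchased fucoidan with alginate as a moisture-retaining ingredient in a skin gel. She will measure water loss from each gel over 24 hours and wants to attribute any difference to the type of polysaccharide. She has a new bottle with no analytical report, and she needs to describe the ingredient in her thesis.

What would most people check first, and is it enough? They would check molecular weight and carbohydrate infrared bands. One commercial "fucoidan" passes both with mannitol as its only detectable sugar.

What should she do instead? She should screen for sulfate at 1210–1260 cm⁻¹, then hydrolyze a sample (2 M trifluoroacetic acid, 120 °C, 2 hours) for HPAEC-PAD, including a mannitol standard. Combustion analysis estimates sulfates per sugar as 2.25 × (%S/%C).

When may she call it fucoidan? She may when fucose is a major sugar and sulfate is substantial. Otherwise, she should replace it.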